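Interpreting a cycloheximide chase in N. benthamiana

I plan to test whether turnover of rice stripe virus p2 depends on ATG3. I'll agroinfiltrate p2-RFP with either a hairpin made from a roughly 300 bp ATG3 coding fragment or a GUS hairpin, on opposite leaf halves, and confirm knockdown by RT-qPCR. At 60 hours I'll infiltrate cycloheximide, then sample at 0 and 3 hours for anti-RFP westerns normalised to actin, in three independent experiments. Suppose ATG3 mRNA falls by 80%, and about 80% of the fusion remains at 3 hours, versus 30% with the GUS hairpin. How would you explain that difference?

With translation blocked, loss of full-length p2-RFP reflects removal of existing protein. Assuming first-order decay, 30% remaining at 3 hours corresponds to a half-life of roughly 1.7 hours, and 80% to roughly 9 hours, a slowdown of about fivefold.

One concern is that p2 can suppress RNA silencing and might weaken the hairpin's effect. However, the measured 80% fall in ATG3 mRNA shows that knockdown worked. Another is that cycloheximide can dampen autophagy, but both halves receive it, and the control still loses 70% of the fusion. Unequal starting levels could also matter if degradation were saturated, but each half is compared with its own zero time point, and an explanation based on saturation would need roughly 3.5 times more starting protein, which would be obvious on the blot. The GUS hairpin on the same leaf accounts for infiltration and general activation of silencing.

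The best explanation is that p2-RFP turnover depends substantially on ATG3. Because ATG3 conjugates ATG8 to phosphatidylethanolamine during autophagosome formation, its depletion most likely slows autophagic delivery of the fusion to the vacuole. The remaining loss fits residual ATG3 or another degradation route. The result does not require p2 to bind ATG3 directly.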